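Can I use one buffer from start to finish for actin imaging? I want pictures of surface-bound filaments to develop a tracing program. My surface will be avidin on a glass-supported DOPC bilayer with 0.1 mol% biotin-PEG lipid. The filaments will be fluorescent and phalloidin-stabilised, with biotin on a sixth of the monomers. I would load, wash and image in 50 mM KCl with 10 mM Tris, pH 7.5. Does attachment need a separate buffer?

No, your one buffer will do the whole job. At 50 mM KCl and pH 7.5, an avidin-coated bilayer collects a dense layer of biotinylated actin in a matter of minutes.

People run into trouble on this surface when they load at 1 M KCl, where very little binds over ten minutes. Changing the salt afterwards also calls for a fresh filament count, since the attachment remains salt-sensitive. You are starting at 50 mM and staying there, so neither concern applies.

For a 1 mL chamber, dilute 2 µM actin between 4-fold and 40-fold and pipette in roughly 200 µL with the end cut off the tip. Give each addition about ten minutes. Coverage usually tops out after two to five additions, though you can stop earlier if your program needs well-separated filaments. Flush with five to ten chamber volumes. Under total internal reflection fluorescence illumination, filaments lying flat will appear as lines ready for tracing.

Make one bottle of your buffer and use it throughout.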